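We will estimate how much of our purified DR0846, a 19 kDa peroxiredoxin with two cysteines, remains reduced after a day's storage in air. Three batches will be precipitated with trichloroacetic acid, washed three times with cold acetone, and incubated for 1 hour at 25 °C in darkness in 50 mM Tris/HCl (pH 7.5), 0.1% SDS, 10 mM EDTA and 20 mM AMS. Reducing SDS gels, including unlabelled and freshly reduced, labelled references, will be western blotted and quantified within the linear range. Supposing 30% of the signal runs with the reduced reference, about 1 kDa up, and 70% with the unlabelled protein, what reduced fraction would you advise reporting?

Each AMS adds about 0.5 kDa, so a 1 kDa shift fits labelling of both cysteines. The reducing gel preserves these thioether adducts while opening disulfides, so oxidised protein, including any disulfide-linked dimer, runs with the unlabelled monomer.

One concern is that maleimides can also react with lysines or the amino terminus, particularly at 20 mM reagent. At pH 7.5, however, amines react roughly a thousand times more slowly than thiols. To explain the upper band, this side reaction would have to put two labels on 30% of the molecules while leaving the rest untouched. Scattered amine labelling would instead give a ladder or smear, including a singly labelled species, and would push the reduced reference further up. Two discrete bands matching the references argue against a meaningful contribution.

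The opposite error would be missing thiols during handling. Trichloroacetic acid protonates them and halts exchange, but leftover acid could also slow labelling. Three acetone washes should leave too little to overwhelm 50 mM Tris. SDS exposes the cysteines, EDTA suppresses metal-catalysed oxidation, and the large excess of AMS captures thiols far faster than air oxidises them. A fully shifted reduced reference confirms that these steps worked.

Finally, AMS might alter transfer or antibody binding. Two small adducts are unlikely to matter much unless they sit within a dominant epitope. A twofold loss of detection would make the true fraction about 46%, but such a loss would be evident between equally loaded labelled and unlabelled references.

The advisable figure is therefore about 30% reduced, meaning that both cysteines are free thiols, reported with the spread across the three batches. The remaining 70% is best described as oxidised or AMS-unreactive, since this gel does not distinguish disulfides from more highly oxidised forms.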